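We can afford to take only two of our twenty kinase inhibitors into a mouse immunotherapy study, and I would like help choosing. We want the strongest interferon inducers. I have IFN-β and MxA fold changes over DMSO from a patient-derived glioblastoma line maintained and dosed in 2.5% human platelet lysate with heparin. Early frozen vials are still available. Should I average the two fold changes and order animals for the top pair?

Hold the animal order until you have checked the baseline behind that ranking. Platelet lysate can activate interferon signalling in glioblastoma cells even at 2.5%. Your DMSO wells may therefore be stimulated, compressing real effects or favouring compounds that work only in primed cells. The effect on screens is inferred, so measure it directly.

Thaw an early vial in its familiar medium. At the first passage, split it between lysate and 10% fetal bovine serum (FBS) without heparin, and allow two or three passages. Compare untreated cells at equal density in three independent cultures, including FBS plus heparin. Measure phospho-STAT1, total STAT1, IFN-β and MxA, calculating all transcript values as 2^(−ΔΔCt) against the FBS vehicle.

Extend adaptation if the FBS baseline stays high. When it is low and stable, verify that interferon raises MxA and transfected poly(I:C) induces IFN-β. Then bank the cells and retest all twenty inhibitors in one FBS lot, since the apparent failures may include your best candidate. Choose your pair from that ranking.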